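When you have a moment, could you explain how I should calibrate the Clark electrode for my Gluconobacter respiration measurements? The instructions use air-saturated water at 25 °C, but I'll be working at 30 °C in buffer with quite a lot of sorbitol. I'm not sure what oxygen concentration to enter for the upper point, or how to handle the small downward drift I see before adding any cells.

Calibrate at 30 °C with air-saturated water, entering 236 µM oxygen, multiplied by your local pressure in kPa divided by 101.3. Set zero with a little sodium dithionite, then rinse thoroughly.

Sorbitol lowers oxygen solubility, but the electrode senses partial pressure and won't reveal this. Reset the upper point in air-saturated assay buffer, using roughly 225 µM for dilute buffer with 0.1 M sorbitol. For much more sorbitol, measure the scale by adding standardised hydrogen peroxide to nitrogen-purged buffer containing catalase (two peroxide molecules yield one oxygen).

A small downward drift is normal because the electrode consumes oxygen. Prewarm the buffer, keep stirring constant, record three minutes of baseline and subtract that slope. If the drift grows, clean out residual cells and replace the membrane.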